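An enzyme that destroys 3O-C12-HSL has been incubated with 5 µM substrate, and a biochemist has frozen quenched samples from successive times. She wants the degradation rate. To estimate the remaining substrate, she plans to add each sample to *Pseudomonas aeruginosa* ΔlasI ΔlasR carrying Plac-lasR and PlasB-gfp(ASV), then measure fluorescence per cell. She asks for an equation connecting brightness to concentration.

Switch to ΔlasI cells retaining chromosomal lasR unless added signal demonstrably lights the double mutant. Otherwise, inactive Plac-lasR could mimic complete substrate destruction.

Background-corrected brightness follows dF/dt = P(c) − (k + µ)F, with production P, decay k and growth µ. Thus F approaches P(c)/(k + µ). GFP(ASV)'s half-life can be about six hours, so incubate uninduced cells at least that long.

Calibrate logarithmically from 1 nM to at least 10 µM, confirm saturation and refine the midpoint. Invert this curve for samples diluted into range, then fit concentration against time. Labs disagree, so verify these behaviors locally.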